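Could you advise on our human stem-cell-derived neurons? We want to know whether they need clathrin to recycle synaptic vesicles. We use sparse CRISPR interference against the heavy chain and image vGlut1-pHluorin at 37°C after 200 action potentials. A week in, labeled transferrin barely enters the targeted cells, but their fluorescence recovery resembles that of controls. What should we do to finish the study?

The customary move is to cite the transferrin defect as proof of adequate knockdown and declare retrieval independent. That fails because transferrin uptake is the more sensitive process. In mouse hippocampal neurons, retrieval is close to normal on a quarter of the usual clathrin, yet largely stops on an eighth. Neither warmth nor long trains can be trusted to bypass this.

Your priority is a deeper series. Use stronger guides or more time to reach at least 90% loss, collecting daily once you approach 70%. Quantify remaining clathrin as targeted-cell staining over untargeted-neighbor staining, subtracting background from both.

On the same days, assay transferrin and record retrieval. Scale each trace from baseline at zero to peak at 100%, and take its initial downward slope. Graph both assays against remaining protein.

Should retrieval stall, test rescue, quenching by external acid and levels of other endocytic proteins. Should it persist, state the depletion it tolerated.

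Results vary between labs, and human neurons may have different thresholds, so let your graph locate them.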